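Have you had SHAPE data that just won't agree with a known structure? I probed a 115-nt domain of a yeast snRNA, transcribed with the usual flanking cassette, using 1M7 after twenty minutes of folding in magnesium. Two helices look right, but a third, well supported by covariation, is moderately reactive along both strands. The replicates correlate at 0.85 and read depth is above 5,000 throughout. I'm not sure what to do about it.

This is a common problem, and moderate reactivity on both strands usually means that the helix forms in only some of the molecules. I would trust the covariation and consider these causes, in order.

1. The cassette may compete for one strand. Predict pairing probabilities with and without it, which takes minutes and is the best first check. If it interferes, redesign the flanks or use native flanking sequence.
2. The RNA may be trapped in another fold or a dimer. Heat dilute RNA to 95 °C for two minutes without magnesium, chill on ice, then fold in buffer with 5 to 10 mM magnesium at 30 °C for thirty minutes. Compare it with a slow-cooled sample on a native gel. Bands that change with annealing suggest trapping, while concentration dependence suggests dimers.
3. The helix may need the rest of the snRNA or its proteins, or form at only one stage of splicing. If the first two fixes fail, probe the full-length RNA, then try in cells.

Your depth is adequate, although 0.85 is a little noisy, so check that both replicates show the effect and the untreated background is low there.

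For a decisive test, probe a disruptive mutant of each strand and the compensatory double mutant. Increased reactivity in the partner strand, reversed by compensation, shows that the helix forms.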